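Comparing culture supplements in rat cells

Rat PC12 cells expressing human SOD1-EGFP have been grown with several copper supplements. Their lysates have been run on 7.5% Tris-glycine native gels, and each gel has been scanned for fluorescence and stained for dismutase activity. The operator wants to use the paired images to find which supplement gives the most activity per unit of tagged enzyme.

**Check first.** Run untransfected lysate from each condition and an inactive fusion, such as G85R, beside the samples. Align the scan with the stain and look for control clearing at the fusion positions.

**Reason.** Host SOD1 clears the stain without fluorescing, so a supplement that activates it could appear to activate an overlapping fusion. Mouse SOD1 migrates too close to SOD1-EGFP for reliable densitometry on these gels, whereas SOD1-tdTomato separates adequately. That evidence is qualitative and comes from one cell line and gel system, so rat cells need their own test.

**Remedy.** If the bands crowd together, change to SOD1-tdTomato and repeat the controls. Adjust gel percentage or run length until they show no clearing at the fusion positions. EGFP can still serve for imaging and denaturing immunoblots.

**Measurement.** Pool and replate cells six hours after transfection so that supplements are compared at equal transfection. Within the linear range of both signals, divide background-subtracted fusion clearing by matching fluorescence, excluding the host band. Use the same fusion species throughout, normalize to untreated wild type on that gel and report the dimer fraction separately.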